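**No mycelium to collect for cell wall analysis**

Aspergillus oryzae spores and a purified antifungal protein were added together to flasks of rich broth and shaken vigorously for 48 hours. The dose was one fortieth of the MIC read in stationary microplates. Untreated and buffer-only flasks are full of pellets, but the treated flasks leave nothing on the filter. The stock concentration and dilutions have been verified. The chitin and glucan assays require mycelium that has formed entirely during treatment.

**Likely cause:** The dose is too high for this format. In shaken flasks, even a sixtieth of the plate MIC can prevent growth, and half that dose may leave only a twentieth of normal biomass.

**Remedy:** Keep your final vessel, volume, shaking, medium, inoculum and harvest time. Test twofold dilutions from your failed dose down to roughly MIC/1,000, with an untreated control, and go lower if necessary. Select a dose giving reproducible partial growth by weight. Extra flasks will not help, and richer broth or more spores may not either.

**Limit:** Evidence for this shift is narrow, so measure it for each protein and fungus.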